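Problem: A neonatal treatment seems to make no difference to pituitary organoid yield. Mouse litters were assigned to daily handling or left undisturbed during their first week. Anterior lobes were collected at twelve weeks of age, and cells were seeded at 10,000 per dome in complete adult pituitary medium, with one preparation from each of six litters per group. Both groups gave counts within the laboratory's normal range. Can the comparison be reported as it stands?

Yes, analyze and report it in the ordinary way. Complete medium is a concern when cells are taken from neonatal mice, because the adult supplement mix suppresses their outgrowth and can mask a large advantage over adult cells. Here the handling took place in infancy, but every gland was collected at twelve weeks. Both groups therefore supplied adult cells to a medium designed for them, and there is no reason to repeat the work with fewer supplements.

Average the replicate domes for each preparation and divide by the number of cells seeded. With the litter as the experimental unit, compare the groups using Welch's t test or a suitable count model, including culture day as a block if isolations were spread over several days. Carry out the customary identity check for SOX2 expression and absence of pituitary hormones.

Give the estimated effect and its confidence interval. If the interval includes no effect, state that early handling produced no detectable change in adult organoid formation under these conditions. Its width shows how large a change could have been missed.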